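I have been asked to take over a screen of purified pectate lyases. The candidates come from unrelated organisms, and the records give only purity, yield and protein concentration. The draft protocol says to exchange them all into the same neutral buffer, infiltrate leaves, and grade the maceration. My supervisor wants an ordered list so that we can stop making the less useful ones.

There is one buffer for all these unrelated proteins, and nobody has recorded a pH curve for any of them. Their optima could be several units apart. Being that far off can turn maceration within hours into slight yellowing after days, so I could end up throwing away our best enzyme.

First I need the curves. I'll make overlapping acetate, MES, Tris and glycine buffers at 50 mM, covering about pH 3.8 to 10. Each reaction gets 190 µL of buffer with 0.2% polygalacturonate and 0.1 mM calcium chloride, plus 10 µL of desalted enzyme. From the blank-corrected absorbance at 235 nm, product in µmol/mL/min equals slope per minute ÷ (4.6 × path length in cm).

Next, each protein gets dialyzed at its own optimum, or the closest pH at which it stays stable. Phosphate is out, as it would precipitate calcium. I'll spin the samples and measure concentration and activity again, then match calcium and set one dose between 0.3 and 0.5 mg/mL, going lower if responses saturate.

Different buffers could do different harm on their own. That means every enzyme patch needs a neighbor receiving only its final dialysate. If the neighbor suffers, I'll dilute the buffer or ease the pH toward neutral. I also want inactivated protein, preferably a catalytically dead variant, to tie damage to catalysis.

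I'll grade against those neighbors at around five hours, then every day for up to seven, with separate columns for softening and dry necrosis. Nothing gets dropped without another activity assay, and the list will show each pH. If our eventual application fixes the pH, I'll compare them there on the real material too.

The case for all this rests on sparse, mainly visual evidence. Running a shared neutral buffer alongside will tell me how large the effect is for our proteins.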